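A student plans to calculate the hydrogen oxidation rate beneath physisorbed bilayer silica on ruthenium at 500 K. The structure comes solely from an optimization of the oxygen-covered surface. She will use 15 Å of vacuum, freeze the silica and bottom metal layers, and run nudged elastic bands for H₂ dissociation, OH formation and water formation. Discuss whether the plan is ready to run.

Model answer: Deep metal atoms have known positions, but a weakly bound layer may move as the reaction proceeds. Fixing an uncertain position makes every barrier conditional on it.

Her silica cannot lift, which probably overstates repulsion, or slide, which can change an individual barrier by about 0.7 eV, apparently by moving a ring center relative to the transition state. She could wrongly identify water formation as the bottleneck, especially as she omits transport through the film.

The plan needs revision. She should compute two pathways from the optimized structure, one with the film entirely free and one with only its x and y fixed. Both must include hydrogen entry and water escape through each layer. She should then solve two separate kinetic models, test which steps influence the rate, and report any disagreement as a range.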